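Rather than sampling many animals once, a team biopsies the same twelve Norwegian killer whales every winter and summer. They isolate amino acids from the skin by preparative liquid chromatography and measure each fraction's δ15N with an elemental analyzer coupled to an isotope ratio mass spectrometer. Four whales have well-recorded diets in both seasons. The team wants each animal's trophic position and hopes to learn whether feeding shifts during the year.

**1. Most analysts would first apply the glutamic acid–phenylalanine equation. Why does it fail here?**

The spacing between those amino acids increases less per trophic transfer in whales than the equation supposes, costing roughly two levels. The cause is biological, so neither a different instrument nor repeated sampling removes it.

**2. What should replace it, and what must be established first?**

Use proline in TP = 1 + (Pro − Phe − 3.1)/4.5. For example, a spacing of 16.6‰ corresponds to TP 4. Evidence comes from a few wild populations and does not all agree, and species are sometimes ranked wrongly. First confirm, therefore, that the four reference whales approximate one plus the diet-weighted TP of their prey. Passing justifies comparisons only within this population and tissue.

**3. How should the team look for a slight summer shift toward seals?**

TP may miss it, and threonine is no reliable substitute. They should apply complete-linkage clustering to Euclidean distances among untransformed alanine, aspartic acid, glutamic acid, glycine, leucine, lysine, phenylalanine, proline and serine values. The reference whales identify the clusters, and a seasonal move between clusters suggests, without proving, a change of diet.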